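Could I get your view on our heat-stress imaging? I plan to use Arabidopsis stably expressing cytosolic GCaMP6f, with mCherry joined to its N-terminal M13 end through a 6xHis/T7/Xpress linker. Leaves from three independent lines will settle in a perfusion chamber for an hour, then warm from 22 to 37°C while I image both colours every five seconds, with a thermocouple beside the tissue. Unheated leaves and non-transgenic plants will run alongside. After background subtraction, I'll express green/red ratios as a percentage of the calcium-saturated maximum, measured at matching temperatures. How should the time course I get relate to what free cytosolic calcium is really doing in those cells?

It should follow the timing and direction of calcium changes well, provided they last longer than your five-second interval. Could mCherry hinder the neighbouring M13 peptide? It would have to obstruct calmodulin binding, but that linker is a few dozen flexible residues, and GCaMP generally tolerates N-terminal fusions. A modest affinity shift would be present throughout and couldn't create a rise, so I'd keep the construct. The ratio largely cancels expression differences and movement, and your temperature-matched maxima correct for thermal changes in brightness. Read the percentages as relative sensor activation, since binding is cooperative and somewhat temperature-dependent. Doubling the signal won't mean doubling calcium, and very large peaks will flatten.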